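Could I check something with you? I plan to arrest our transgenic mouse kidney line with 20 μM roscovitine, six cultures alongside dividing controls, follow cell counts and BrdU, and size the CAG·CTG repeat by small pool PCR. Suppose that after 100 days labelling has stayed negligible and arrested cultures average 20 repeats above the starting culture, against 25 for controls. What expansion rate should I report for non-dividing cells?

Let's imagine our rate turned out wrong despite steady counts and negligible BrdU. What could those checks have missed?

One possibility is that roscovitine damages DNA and repair then adds repeats, since short repair patches would barely register with BrdU. But roscovitine is a kinase inhibitor that doesn't directly attack DNA, and any replication stress should fade once cells stop entering S phase. To overturn our reading, it would have to supply most of the 20 repeats while the line's own expansion almost stopped, all without conspicuous toxicity. Mismatch repair already expands these repeats without replication, so that coincidence is unlikely.

We could also be selecting survivors that began with longer repeats. Shifting the mean by 20 would require a broad starting distribution and substantial, length-biased death. With no division to replace lost cells, our counts would reveal that, and small pool PCR would show whether alleles have moved beyond their starting range.

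So we divide 20 by 100 and report a mean net expansion of 0.20 repeats per day, or 1.4 per week, in roscovitine-arrested cells. That compares with 0.25 per day in dividing controls, so expansion continues at about 80% of the control rate.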